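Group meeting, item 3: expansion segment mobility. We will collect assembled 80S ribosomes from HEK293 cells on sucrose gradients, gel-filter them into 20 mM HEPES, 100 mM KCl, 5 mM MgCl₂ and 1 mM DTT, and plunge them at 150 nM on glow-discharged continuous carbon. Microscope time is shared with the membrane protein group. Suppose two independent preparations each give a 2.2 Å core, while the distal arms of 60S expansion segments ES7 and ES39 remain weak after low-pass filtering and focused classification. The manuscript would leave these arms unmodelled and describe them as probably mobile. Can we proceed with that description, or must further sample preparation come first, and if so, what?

Weak density beside a 2.2 Å core means that the distal arms either occupy many positions or are missing from many particles. Low-pass filtering argues against oversharpening as the cause, while unsuccessful focused classification suggests there is no small set of well-populated conformations. Continuous motion fits both observations, and is physically expected of long RNA helices that project into solvent with few anchoring contacts.

Loss through nuclease cleavage is the main competing explanation, since expansion segments are exposed and two preparations could suffer alike. A nick, however, generally leaves a base-paired arm attached. Erasing the density would require extensive removal from most particles, and the procedure includes no nuclease treatment. An RNA integrity measurement could reveal cleavage, but intact arms would still be expected to blur, and the coordinates would omit them whatever it showed.

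The buffer gives little cause for concern, because 5 mM magnesium with 100 mM potassium ordinarily maintains ribosomal RNA folding, and gel filtration removes the sucrose that would reduce contrast. Continuous carbon adds background and may contact peripheral RNA, but the core resolution shows that signal and alignment are ample to reveal a rigid helix after filtering. Variable displacement by the support would itself imply pliable arms. Partners that anchor them in cells could be lost on the gradient, although that does not undermine a description of purified ribosomes.

Crosslinking or adding a binding partner might immobilise an arm, but would consume shared microscope time to characterise a different specimen. The proposed wording claims no particular amplitude, timescale or function for the motion.

Proceed without further sample preparation, leaving the distal arms of ES7 and ES39 unmodelled and describing them as probably mobile. Mobility is much the likeliest explanation, and the word “probably” adequately conveys that it is inferred.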